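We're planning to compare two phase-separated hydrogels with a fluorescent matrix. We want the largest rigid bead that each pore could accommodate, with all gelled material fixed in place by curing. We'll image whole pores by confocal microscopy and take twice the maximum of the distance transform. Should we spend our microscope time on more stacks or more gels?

Replication only helps if the boundaries being measured are the ones you mean, and this transform stops at any bright edge. When people want wall spacing, matrix droplets trapped in pores act as spurious walls, so a formulation can seem consistently finer than it is.

For that to be an error, though, the droplets must be irrelevant to the question. You want clearance around fixed obstacles, and an immobile droplet excludes a bead just as a wall does.

Keep the mask as segmented and run your transform. Favour independently mixed gels, with a few stacks from each. Summarise the largest inscribed diameters within each gel, and treat gels as your replicates.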